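Skimming, I'd have said that the protein TKS5 needs lipids to reach endosomes, since a double mutation in its lipid-binding domain keeps it away. But the substitution that removes lipid binding hardly matters. The other one stops recruitment by severing a protein association.

Likewise, some external mutations in the channel ASIC3 erase an effect of amiloride, as though they marked its binding site. They alter gating without any drug, however, so they may simply disturb the channel. Both times, collateral damage can pass for a specific answer.

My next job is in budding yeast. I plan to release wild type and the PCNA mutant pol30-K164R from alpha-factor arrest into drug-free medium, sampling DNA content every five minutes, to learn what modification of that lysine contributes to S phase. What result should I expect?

I'm also altering a part with several duties, and could lose more than I intend. Modification stands where lipid or drug binding stood, and clamp performance where partner association or gating did. Any slowing could overstate modification's role.

Fission yeast K164R is probably a weakened PCNA. Removing the ubiquitin ligase Rad18 doesn't match its slow bulk replication, and removing Rad18 or the SUMO ligase Pli1 doesn't match its Polε loss. Instead, rad18Δ gives late-region delays, less loaded PCNA and more gaps.

That evidence is contested, and SUMO dominates in undamaged budding yeast, so I can't predict slowing. I'll check rad18Δ and the SUMO ligase deletion siz1Δ, each with and without K164R, and credit modification only with shared defects that don't add up.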